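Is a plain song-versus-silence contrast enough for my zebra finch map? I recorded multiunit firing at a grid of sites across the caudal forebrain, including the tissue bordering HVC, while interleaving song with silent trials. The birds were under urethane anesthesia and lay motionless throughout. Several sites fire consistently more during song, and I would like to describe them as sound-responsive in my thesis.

Yes, it is. That contrast misleads when awake birds hop in response to playback, as they can even in darkness, because movement activates tissue beside the song nuclei. Such experiments need measured stillness to decide inclusion and sample size. Your birds were anesthetized and motionless, so hopping cannot explain the extra firing, and you have no movers to exclude or replace. Compare song and silent firing rates at each site as usual, account for multiple tests and for sites sharing a bird, and report the map as sound responses under anesthesia.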